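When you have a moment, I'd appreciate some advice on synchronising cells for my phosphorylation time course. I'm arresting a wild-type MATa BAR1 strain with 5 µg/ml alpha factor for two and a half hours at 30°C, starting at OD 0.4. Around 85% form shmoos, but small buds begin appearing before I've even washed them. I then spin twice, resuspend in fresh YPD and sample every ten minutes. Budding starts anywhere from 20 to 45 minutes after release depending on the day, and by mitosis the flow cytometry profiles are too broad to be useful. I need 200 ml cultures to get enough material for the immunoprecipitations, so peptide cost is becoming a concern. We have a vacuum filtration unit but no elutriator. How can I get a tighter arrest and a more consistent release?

Your cells are almost certainly escaping because Bar1 protease is destroying the alpha factor, so some have a variable head start at release. I'd delete BAR1, which lets you arrest with 50 to 100 ng/ml and solves the cost problem too.

Keep cells in log phase overnight, add peptide at OD 0.2 and arrest for about two hours. Release once at least 95% are unbudded and most are shmooing, checking a briefly sonicated sample, and avoid prolonging the arrest.

Use your filtration unit, since spins are slow and variable. Collect on a 0.8 µm membrane, wash with two or three culture volumes of 30°C YPD without letting the cells dry, and resuspend in prewarmed medium in a shaking water bath. Aim for under five minutes. Because bar1 cells are sensitive to leftover peptide, add 50 µg/ml Pronase if release is sluggish, washing it out before lysis to protect your immunoprecipitations.

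If you must keep BAR1, filter into fresh medium first to remove secreted protease, start at OD 0.15 to 0.2, add 5 µg/ml and top up with half that after an hour. YPD at pH 3.9 also reduces degradation.

Pilot this in 20 ml, and score budding in every run to align time courses. If mitosis is still too broad, a Cdc20 depletion and release gives tighter anaphase timing.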